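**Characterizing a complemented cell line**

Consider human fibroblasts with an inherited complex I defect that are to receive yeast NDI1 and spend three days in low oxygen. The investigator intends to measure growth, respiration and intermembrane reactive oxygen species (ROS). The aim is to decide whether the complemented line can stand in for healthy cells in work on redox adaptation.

Measure the matrix response to low oxygen before accepting the line as a substitute. The planned assays can all look healthy without revealing what that compartment does. In acutely hypoxic mouse glomus cells, NDI1 repairs oxygen sensing and the intermembrane signal while converting a decline in matrix ROS to an increase, and it causes the same conversion when complex I is intact. Fibroblasts exposed for days differ in both cell type and timescale, so their direction has to be found by experiment.

Introduce matrix-targeted roGFP into patient and healthy cells, each carrying either NDI1 or an empty vector, with no GFP marker. Read the 400/484 nm excitation ratio, which oxidation increases, before exposure, at intervals under low oxygen and after reoxygenation. Conclude with 0.1 mM hydrogen peroxide as a positive control. Healthy cells with empty vector define the normal direction, and any departure calls for parallel intermembrane recordings.

Where a working probe shows agreement, retain the routine assays for this exposure. Where function recovers but the matrix disagrees, report both findings and keep healthy fibroblasts as the redox standard.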